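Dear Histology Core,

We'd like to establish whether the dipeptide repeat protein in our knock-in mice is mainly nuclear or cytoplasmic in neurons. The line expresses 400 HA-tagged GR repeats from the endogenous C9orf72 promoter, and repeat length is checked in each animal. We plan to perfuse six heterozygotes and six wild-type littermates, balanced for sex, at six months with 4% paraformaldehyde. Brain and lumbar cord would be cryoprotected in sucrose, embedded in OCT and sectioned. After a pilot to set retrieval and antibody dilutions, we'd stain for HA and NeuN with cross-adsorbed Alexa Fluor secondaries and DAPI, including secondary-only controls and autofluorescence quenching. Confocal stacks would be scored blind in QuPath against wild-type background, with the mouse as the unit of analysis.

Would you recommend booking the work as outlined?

The final score depends on the tagged protein staying where it was in life and being equally detectable in both compartments. Poly(GR) is highly charged and binds nucleic acids, so it could redistribute in dying or poorly fixed cells. Perfusion limits that opportunity by fixing tissue in place. Formaldehyde can react with arginine and trap the protein among its binding partners, making substantial loss during sucrose treatment and washing unlikely.

Fixation could instead hide the epitope, particularly in dense nucleoli or aggregates, and so favour a cytoplasmic reading. The retrieval pilot is the appropriate place to address this, while nuclear NeuN staining gives some reassurance that antibodies can enter nuclei. The tag could also be cleaved from the repeat, but nothing stated suggests this, and a small free peptide would probably be degraded or washed away. Checking repeat length in each animal addresses the risk of contraction producing a much shorter protein with different nuclear access.

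At the imaging stage, expression from the endogenous promoter may be weak enough for lipofuscin or nonspecific binding to resemble cytoplasmic protein. Quenching and secondary-only controls cover autofluorescence and secondary binding, while wild-type littermates reveal off-target binding by the HA antibody itself. Cross-adsorbed secondaries limit transfer of the strong NeuN signal into the HA measurement.

Finally, cytoplasm above or below a nucleus could be counted as nuclear, but confocal stacks with DAPI allow these regions to be separated. NeuN outlines the cell body better than distant processes, and some neurons, including Purkinje cells, lack it. This defines the population being measured without undermining a comparison of nucleus and surrounding cytoplasm in labelled neurons.

Booking the work as outlined is recommended, with fairly high confidence. The remaining risk is mainly a faint signal, which the pilot and wild-type tissue should expose, and none of these concerns justifies changing the design.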